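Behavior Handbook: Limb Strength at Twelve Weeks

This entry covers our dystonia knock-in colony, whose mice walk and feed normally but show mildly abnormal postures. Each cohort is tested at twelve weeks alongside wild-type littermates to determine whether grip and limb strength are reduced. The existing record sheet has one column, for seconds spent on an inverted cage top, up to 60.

1. Film the cage-top test, adding columns for time moving, hind paw hooking and tail wrapping. Weak mice can equal control times by anchoring themselves and resting, so matching latencies cannot exclude a large deficit, even in big cohorts.
2. Continue to the rod if holding styles differ or most mice last the minute. Early mutant falls may make it unnecessary.
3. Clamp a 3 mm metal rod, about 90 cm long, between posts roughly 60 cm above padding. To travel, mice must raise their hindquarters.
4. Let the mouse grip, release it and time three trials of at most 60 seconds. Note hind paw lifting and travel, because impaired mice typically just dangle.
5. Mark reaching a post as success, since fast escapes otherwise resemble weakness.
6. Analyze each trial alone, as practice may help only controls. Use Welch's test, or censor successes when common.
7. Confirm that practiced controls mostly succeed and videos agree with times, because this procedure rests on a single line.
8. Report failure as motor impairment, since the rod demands coordination and trunk control besides force.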